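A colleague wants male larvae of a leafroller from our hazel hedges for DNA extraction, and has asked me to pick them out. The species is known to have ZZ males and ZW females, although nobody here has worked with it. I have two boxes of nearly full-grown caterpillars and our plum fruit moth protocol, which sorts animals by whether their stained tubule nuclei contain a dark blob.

Most people would borrow the protocol and freeze every larva without a blob as male. That works for plum fruit moth because its W body stays large at high ploidy. Relatives differ, however. In *Lobesia botrana*, a body that is clear in third instars becomes tiny or invisible in large fifth-instar nuclei. I do not know which pattern my leafroller follows, so even a beautiful negative slide could put female DNA in the tube.

Since I am dissecting anyway, I will look for testes or ovaries and hand over only larvae with testes. Anything doubtful stays undetermined.

To see whether staining would do next time, I will briefly fix tubules from both sexes in Carnoy fixative, stain with 1.5% lactic acetic orcein, and read many nuclei per animal with the labels hidden. A small but consistent body will count as female. Only if the known females reliably show it will I trust negatives at this age. Otherwise, I will repeat the check around the third instar.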